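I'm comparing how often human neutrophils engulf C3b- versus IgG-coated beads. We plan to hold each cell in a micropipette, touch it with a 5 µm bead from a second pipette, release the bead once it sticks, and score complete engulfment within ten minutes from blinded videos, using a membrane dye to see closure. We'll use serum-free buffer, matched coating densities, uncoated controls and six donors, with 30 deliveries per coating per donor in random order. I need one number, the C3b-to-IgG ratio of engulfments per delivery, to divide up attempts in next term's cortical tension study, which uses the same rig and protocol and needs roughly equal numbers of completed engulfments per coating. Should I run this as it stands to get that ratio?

Since the ratio is only for allocating attempts, it needs to predict yield on your rig with modest precision. You will have 180 deliveries per coating. If about half succeed, counting error gives a 95% interval of roughly 20% either way on the ratio. If C3b succeeds only a fifth of the time, that widens to about 30–40%. Donor variation will add some uncertainty, but testing both coatings in every donor helps, and this should be adequate for roughly equal groups.

C3b beads may stick without being swallowed by resting neutrophils, and serum-free buffer offers little factor I to convert C3b to iC3b. Slow uptake might also miss the ten-minute cutoff. These would matter for a general claim about the two opsonins, but next term's study uses the same protocol, so they are part of the yield you want to predict. The same goes for beads that fail to stick, which a per-delivery rate includes.

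Membrane supply should not be prohibitive either. A 5 µm bead has about 80 µm² of surface, while a neutrophil has over 200 µm² and can roughly double that by unfolding its wrinkles. Mistaking a deep cup for closure is addressed by the dye, with blinding guarding against biased calls. Random order spreads cell ageing across both coatings, and the uncoated beads will show nonspecific uptake. Any effect of holding the cell in a pipette will be present in both studies.

Yes, run it as it stands, and divide next term's attempts in inverse proportion to the two success rates.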